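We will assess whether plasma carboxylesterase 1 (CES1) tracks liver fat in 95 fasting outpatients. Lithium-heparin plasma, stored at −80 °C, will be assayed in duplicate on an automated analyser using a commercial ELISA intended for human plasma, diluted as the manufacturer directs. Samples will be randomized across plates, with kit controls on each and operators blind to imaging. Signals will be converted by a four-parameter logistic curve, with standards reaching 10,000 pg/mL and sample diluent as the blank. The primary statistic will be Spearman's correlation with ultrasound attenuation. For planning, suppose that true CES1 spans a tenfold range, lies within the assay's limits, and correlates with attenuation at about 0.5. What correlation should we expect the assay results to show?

Spearman's correlation depends only on rank, so measurement error matters to the extent that it reorders patients. Because the standards are not in patient plasma, plasma components could make a given amount of CES1 read somewhat high or low. A shared bias would leave every rank unchanged. To weaken the correlation appreciably, interference would have to differ between patients by an amount approaching the tenfold biological spread. That is unlikely with fasting samples of one type, diluted as directed in a kit intended for plasma.

As a rough estimate, a tenfold range corresponds to a standard deviation of 0.6 on the natural log scale. Adding 10–15% random error from the assay and individual plasma differences would reduce the correlation by only about 1–3% of its value. Randomization and blinding keep plate and operator effects from tracking liver fat. Sampling variation will be much larger, giving a 95% confidence interval of roughly 0.33 to 0.64 with 95 patients.

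We should expect the assay results to show a Spearman correlation of about 0.5.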